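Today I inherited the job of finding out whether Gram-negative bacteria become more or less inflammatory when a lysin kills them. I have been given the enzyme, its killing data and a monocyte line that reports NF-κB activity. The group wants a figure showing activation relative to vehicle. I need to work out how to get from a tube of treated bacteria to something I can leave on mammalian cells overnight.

My instinct is to reach for a 0.22 µm filter, but what else would it remove? A cationic lysin may bind bacterial debris into large complexes. If those carry the activity, filtering could leave me with a flat signal and a false reassurance. An active filtrate from untreated culture would settle nothing, since no lysin was there to form complexes.

So I need the killing itself to do the sterilizing. I will adjust dose and time until 100 µL, plated with the enzyme neutralized, yields no colonies after a night or longer at 37°C. That detects down to roughly 10 CFU/mL, so I still want effective antibiotics in the wells.

Spinning might also cost me material. I will therefore compare whole lysate, unfiltered supernatant and a filtrate of that same supernatant, all well mixed and equally diluted. Buffer, enzyme alone, a known agonist and a viability readout will help me interpret low values.

I have little evidence that all lysins behave alike. If either step reduces my signal, the figure will rest on the sample taken before that step.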